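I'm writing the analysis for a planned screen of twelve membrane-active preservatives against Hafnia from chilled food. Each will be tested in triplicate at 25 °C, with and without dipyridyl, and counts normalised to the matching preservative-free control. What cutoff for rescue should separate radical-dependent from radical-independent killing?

Any cutoff assumes that your suppressor behaves alike with every partner. Stresses can interact, however, and dividing by the suppressor's solo effect cannot remove something that appears only in combination.

A preservative whose radicals persist under dipyridyl would therefore land in your independent class, perhaps wrongly. In E. coli, this chelator can heighten radical signal, DNA breaks and killing by a membrane-active compound despite being harmless separately. Labs get mixed results, so check each preservative in Hafnia.

Collect hydroxyphenyl fluorescein cytometry beside the counts at 0, 250 and 500 µM dipyridyl, with solvent and no-dye controls. Have the script examine fluorescence first. Where the co-treated signal persists or rises, it should return "inconclusive", and flag extra killing as an interaction. Reserve "radicals probably not required" for continued killing at baseline signal, and cross-check every assignment by comparing aerobic and anaerobic killing without chelator.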